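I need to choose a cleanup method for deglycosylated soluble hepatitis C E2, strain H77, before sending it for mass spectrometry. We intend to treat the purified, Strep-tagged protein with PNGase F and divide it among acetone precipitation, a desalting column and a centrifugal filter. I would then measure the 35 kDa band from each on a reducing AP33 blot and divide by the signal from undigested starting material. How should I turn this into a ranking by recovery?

Change the probe first, or all three methods will seem to lose your entire sample. Soluble H77 E2 goes undetected by AP33 on reducing blots once PNGase F has acted on it, before any cleanup at all. This is so even though the antibody has no need of a glycan and the digested protein is still visible by Coomassie. Whether the epitope is altered or the protein transfers badly is unsettled, so the tag is the first replacement to try, with a check built in.

1. Make one digest and one mock digest. Reserve part of the digest as your input, so that recovery compares the same form of E2 before and after cleanup.
2. Confirm the shift from about 65 to 35 kDa on a Coomassie gel. Run the same amount of enzyme alone, since PNGase F also lands near 35 kDa and could pass for product.
3. Transfer duplicate sets of untreated, mock and digested E2 from an unstained gel. Develop one with AP33 and one with an antibody to the Strep tag. If only AP33 loses the digested band, the failure is one of recognition and the tag will serve. If both lose it, sort out transfer and detection before comparing cleanups.
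4. Put equal portions of digest through each cleanup, in replicate.
5. Load the same fraction of each recovered sample on a tag blot, beside a dilution series of the reserved input, and keep the signals within its linear range.
6. Read each amount from that series and correct for the fraction loaded. Percent recovery is 100 times the E2 recovered, divided by the digested E2 put in.

Avoid ranking by the raw Coomassie band, because the cleanups may retain different amounts of enzyme. Choose the method with the best tag-based recovery among those your mass spectrometry facility accepts.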